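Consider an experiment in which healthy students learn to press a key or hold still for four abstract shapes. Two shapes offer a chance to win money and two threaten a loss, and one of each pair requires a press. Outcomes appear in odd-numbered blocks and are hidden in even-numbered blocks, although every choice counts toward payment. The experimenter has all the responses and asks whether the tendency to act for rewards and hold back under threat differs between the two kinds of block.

Intuition says that unseen outcomes should weaken this Pavlovian bias. Predict an increase instead, of very roughly 40%. Pressing tends to fall mainly for loss cues, harming go-to-avoid and helping nogo-to-avoid, so overall accuracy may even improve.

For each participant and block, calculate four accuracies and combine them:

Bias = (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win).

Fit the mixed model accuracy ~ action × valence × block type × centered block number. The last factor matters because hidden blocks come later. Code nogo, avoid and hidden as +0.5 and their opposites as −0.5. A positive action × valence × block type coefficient means more bias without feedback. Keep its participant random slope if estimable.

Examine the change in all four conditions before interpreting it. Hidden outcomes may lower perceived control and favor Pavlovian responding, but simple caution can give the same pattern when go-to-win stays near ceiling.

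Evidence for the increase is limited and comes from healthy young adults. Check that yours survives a trial-level logistic regression.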